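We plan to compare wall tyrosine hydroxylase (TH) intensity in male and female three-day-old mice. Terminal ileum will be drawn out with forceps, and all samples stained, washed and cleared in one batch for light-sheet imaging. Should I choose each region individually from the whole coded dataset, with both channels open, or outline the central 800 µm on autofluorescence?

Most people would ask about variation between staining runs, but your single batch covers that. I'd look at the pulling and washing of a layered sample. Such forces can shift whatever is poorly secured, so the same position needn't hold the same material afterwards. Microbiologists meet this when antimicrobial activity appears far from its source, probably carried there by agar poured over the plate.

Your central stretch could have lost its outer muscle and myenteric plexus while looking fine, which would probably depress the mean. It could also include bright incoming axon bundles, which raise it. Either could create or conceal a sex difference.

Choose individually, by anatomical rules. Make a 3D surface reconstruction first, and spin it to locate bared submucosa. Crop to where both the myenteric and submucosal plexuses are whole, without rejecting intact wall for being faint. Use the TH channel to follow bundles in from the mesentery and delete them, then average without mucosa or lumen.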